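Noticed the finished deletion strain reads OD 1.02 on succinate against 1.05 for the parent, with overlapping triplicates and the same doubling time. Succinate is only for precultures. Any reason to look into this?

No, there is nothing here to chase. A difference of 0.03 is about 3 percent, which is within ordinary pipetting and reading variation, especially near OD 1, where many instruments are no longer linear. With overlapping triplicates and the same doubling time, the strain is behaving like its parent on succinate.

Carry on using it for precultures. Harvest both strains at the same growth phase, wash them in carbon-free medium so that leftover succinate doesn't look like growth on the test substrate, and inoculate at the same starting OD, which removes any small difference in preculture density anyway.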